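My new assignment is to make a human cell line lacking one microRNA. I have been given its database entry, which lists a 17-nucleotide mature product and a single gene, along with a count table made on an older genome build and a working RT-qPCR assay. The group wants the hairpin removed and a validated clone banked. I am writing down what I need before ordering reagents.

Seventeen nucleotides is short enough to match somewhere by chance, and that build omits most ribosomal DNA. The listed gene may therefore have company, as with miR-1275 and miR-4466, which match both chromosome 6 and transcribed ribosomal repeats. I will run the mature sequence against a complete assembly. Extra hits remain possibilities even if transcribed, because the listed gene could still make all the mature RNA. Published findings point both ways, so before banking anything I will measure that RNA in sequence-confirmed clones, parental cells and a synthetic pool without the target.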